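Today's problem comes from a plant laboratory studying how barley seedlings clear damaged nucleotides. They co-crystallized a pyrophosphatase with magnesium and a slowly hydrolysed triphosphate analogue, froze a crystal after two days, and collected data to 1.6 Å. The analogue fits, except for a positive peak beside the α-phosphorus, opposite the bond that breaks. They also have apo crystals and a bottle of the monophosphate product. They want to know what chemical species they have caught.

Before anyone says "intermediate", we must ask whether some molecules have reacted while others have not. That requires a picture of the product, and it should come from the same analogue co-crystals, left until the reaction is over.

Why not use the bottle? In-line attack turns the phosphate inside out like an umbrella, leaving the new oxygen on the line of attack. Product made in place can stay that way even when no ordered metal or leaving group remains. Added product may settle into a relaxed pose with that oxygen site vacant. Use that pose and your peak survives, looking like a fifth ligand.

So, first, repeat the crystallization exactly and leave it alone. Fresh analogue would keep putting substrate back.

Second, assay drops or use phosphorus-31 NMR to get a first-order rate constant, k. You need roughly 3/k for 95% conversion, but crystals keep their own pace, so harvest at several ages.

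Third, establish completion independently, or the argument is circular. Omit maps should show a clear monophosphate and no β- or γ-phosphate. Consult phosphorus anomalous differences if you can measure them.

Fourth, start from a ligand-free model and build the phosphate from omit density in several crystals.

Fifth, soak product into apo crystals and overlay both references on your puzzle. Which puts an oxygen in the peak?

Sixth, refine tetrahedral substrate at occupancy q and tetrahedral aged product at 1 − q, estimating q from the leaving group, provided it departs after cleavage.

A pentacovalent model may fit equally well, and two averaged tetrahedra can look flat. Look therefore for a weak leaving group, inflated B-factors when it is fully occupied, and a fading attacking water.

The evidence here is limited to one enzyme. Barley's product might relax or escape before collection, and if your two references agree, either will do.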